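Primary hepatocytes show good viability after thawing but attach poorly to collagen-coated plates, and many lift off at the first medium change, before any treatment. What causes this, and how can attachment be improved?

The first suspect is the lot, because dye exclusion shows that membranes are intact, not that cells can attach. Many cryopreserved lots are suitable only for suspension use, so check that the certificate says plateable. If it doesn't, changing lots is the only dependable fix.

With a plateable lot, handling is the likeliest cause. Thaw at 37°C for no more than about two minutes, tip straight into warm recovery medium, and spin at room temperature, typically 100 g for 10 minutes for human cells or 50 g for 3 to 5 minutes for rodent cells. Resuspend by rocking and plate promptly in William's E with 5 to 10% serum, insulin and dexamethasone, since serum-free maintenance medium supports attachment poorly. If there is much debris, a 25 to 30% Percoll spin helps, at some cost in yield.

Next, consider the surface and density. Use collagen I at 5 to 10 µg/cm² on tissue culture plastic, and rinse away the acid before seeding. Follow the lot's recommended density, usually around 150,000 to 200,000 viable cells/cm² for human and about 50,000 for mouse, because excess cells die on top and can pull the layer away. Spread them with side-to-side and front-to-back movements, as swirling piles them in the center.

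The medium change itself can also strip weakly attached cells. Allow 4 to 6 hours for human cells and look for flattening first. If they are still round, leave them overnight. Exchange warm medium by hand against the wall, a few wells at a time, without vacuum. Once they have spread, a 0.25 mg/mL Matrigel overlay helps maintain them, though it won't rescue failed attachment.

To separate these causes, split one vial between your plates and fresh commercial collagen plates, photographing before and after the change. Failure only on yours implicates the coating, while loss of well-spread cells suggests shear. If they stay round on both despite correct thawing and medium, send the supplier the photographs and request a replacement lot.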